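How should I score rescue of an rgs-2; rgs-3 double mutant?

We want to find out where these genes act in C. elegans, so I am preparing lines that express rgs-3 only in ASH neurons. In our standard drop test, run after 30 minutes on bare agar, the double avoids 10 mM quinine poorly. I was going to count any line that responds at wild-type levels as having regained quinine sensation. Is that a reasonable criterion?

The direction of these mutants' phenotype depends on time off food, and the schedule differs by genotype. Single mutants start out avoiding quinine poorly, then become hypersensitive to dilute quinine at around 30 minutes. Expect the double to need about 45 minutes for that, and about an hour to avoid the strong dose normally. Your double may thus recover with no transgene at all, and an apparently rescued line may just have switched earlier.

Establish the curves before setting a criterion.

1. Run wild type, both singles, the double and your transgenic lines at 10, 30, 45 and 60 minutes off food. Give each point its own animals, and offset the transfers to keep testing windows narrow.
2. Include buffer, 1 mM and 10 mM quinine throughout. The low dose detects hypersensitivity, and the high dose detects failure to respond.
3. Deliver each drop in the path of an advancing worm, and score whether it reverses within four seconds of contact.
4. Gather 40 or more animals per condition across three days. That gives precision of about 20 percentage points, so partial rescue may need more.
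5. Calculate mutant fraction minus wild-type fraction at each dose and time. An earlier control will not do, because wild-type avoidance fades off food.
6. Graph these differences and test the genotype-by-time interaction. Add later points if any curve is still going up.
7. Pick routine scoring times from the graphs, verify them on new animals, and report dose and time with each phenotype.

Restoring rgs-3 fully should move the double's whole curve toward that of the rgs-2 single. Late recovery together with hypersensitivity would fit excess signaling, which you could examine by calcium imaging. That explanation for the double's lag has not been tested directly, and the timings have little replication, so rely on your own curves.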